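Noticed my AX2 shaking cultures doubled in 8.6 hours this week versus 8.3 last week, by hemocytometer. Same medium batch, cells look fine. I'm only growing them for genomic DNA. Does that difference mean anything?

No, that difference is well within counting noise. It's under 4%, and a hemocytometer count of 100 to 200 cells carries about 7 to 10% sampling error, easily enough to shift a doubling time by 0.3 hours. Both values are normal for AX2 in shaking axenic culture, and neither will affect your genomic DNA.

Carry on and harvest as planned, ideally at around 2 to 4 million cells per mL.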